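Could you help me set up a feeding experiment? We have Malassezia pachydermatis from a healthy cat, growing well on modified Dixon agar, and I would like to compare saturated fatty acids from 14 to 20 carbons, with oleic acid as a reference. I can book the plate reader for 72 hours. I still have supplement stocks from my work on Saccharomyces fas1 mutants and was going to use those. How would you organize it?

Make new stocks if the old ones contain Brij-58, as such stocks often do. Your fas1 mutants grow with that detergent, but lipid-starved Malassezia does not, even when given 1 mM palmitic or oleic acid. Your whole series could look negative, and cutting back the Brij would not fix it. Faint growth in older recipes may simply have come from rich medium or Tween carried along with the cells.

Buy Tergitol NP-40, taking care not to get Nonidet P-40. At 1%, it lets both acids support good growth while supporting none on its own.

Three days before your booking, scrape colonies into water, leaving out Tween. Adjust to around 5 million cells per ml in minimal medium containing neither lipid nor detergent, and keep them shaking at 33°C. Most will survive. Please do not starve a fas1 control in parallel, since it could be almost entirely dead by evening.

Dissolve each acid at 10 mM in warm 10% Tergitol and filter it. On assay day, warm the saturated stocks again. Add 15 µl of stock and 15 µl of starved culture to 120 µl of minimal medium per well, then collect hourly OD600 readings for the full 72 hours at 33°C with shaking. Give every supplement an uninoculated well to subtract. Your C16, C18 and C20 acids may aggregate, so confirm any turbidity by microscopy.

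Include Tergitol alone, which should stay clear, and Tergitol plus 2 g/l ox bile, which should outgrow any single acid. Also return some starved cells to Dixon medium. If they recover in about a day while palmitic acid stays flat, troubleshoot the detergent first.

You can expect similar growth on palmitic and oleic acids, modest growth on stearic and arachidic acids, and little on myristic acid. That last chain may still be usable from a phospholipid.

This advice rests on a single strain of your species, and the Brij failure is less well documented than in M. furfur. Before the full series, run your isolate with each detergent, plus and minus palmitic acid.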